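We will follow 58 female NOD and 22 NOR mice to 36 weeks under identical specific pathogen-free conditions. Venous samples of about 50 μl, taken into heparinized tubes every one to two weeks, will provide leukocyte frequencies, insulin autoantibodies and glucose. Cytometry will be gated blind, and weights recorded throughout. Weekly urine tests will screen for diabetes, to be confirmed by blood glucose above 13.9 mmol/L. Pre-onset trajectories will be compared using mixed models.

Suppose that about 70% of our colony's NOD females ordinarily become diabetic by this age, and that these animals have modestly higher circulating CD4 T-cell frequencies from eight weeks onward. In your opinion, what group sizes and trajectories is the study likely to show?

An incidence of 70% among 58 NOD females gives about 41 cases, with a binomial standard deviation of 3.5, provided that monitoring does not alter the disease.

Repeated bleeding could disturb leukocyte counts or, through stress, diabetes onset. However, 50 μl is roughly 3–4% of an adult mouse's blood volume, somewhat more in juveniles, with one to two weeks for recovery. That is unlikely to change incidence greatly, and a shared schedule should not create a CD4 difference between groups. Urine screening could also detect onset late, letting diabetic samples into the pre-onset series. A delay of a week or two affects only the last sample or two, so it cannot explain a separation present from eight weeks.

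The study should therefore yield about 41 diabetic NOD mice (roughly 34–47), 17 nondiabetic NOD mice and 22 NOR mice remaining free of diabetes. Most onsets should fall between about 12 and 30 weeks. Future diabetics should show a modestly higher mean CD4 trajectory from eight weeks, with considerable individual overlap and precision limited by the smaller nondiabetic group. Insulin autoantibodies should rise variably before onset, also appearing in some nonprogressors, while glucose stays near normal until shortly before diagnosis.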